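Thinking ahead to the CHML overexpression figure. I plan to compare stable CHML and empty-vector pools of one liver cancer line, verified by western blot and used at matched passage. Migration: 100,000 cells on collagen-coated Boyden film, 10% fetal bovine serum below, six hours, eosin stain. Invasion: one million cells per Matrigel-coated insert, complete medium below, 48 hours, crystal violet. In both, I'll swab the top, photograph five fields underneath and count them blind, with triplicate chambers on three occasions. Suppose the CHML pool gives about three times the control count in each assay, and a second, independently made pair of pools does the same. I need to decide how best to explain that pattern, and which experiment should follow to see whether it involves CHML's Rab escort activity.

Agreement between independently made pools argues against a quirk of one integration or selection, and blind counting guards against scoring bias. Could faster growth account for the extra cells underneath? With a doubling time of roughly a day, numbers rise only about 20% in six hours. Even if CHML cells doubled every twelve hours and controls never divided, the ratio would be only about 1.4, so growth cannot explain threefold migration. It could contribute over the 48-hour invasion assay, but the motility difference already predicts an increase there without it.

The similar fold changes also mean there is no need to invoke a separate effect on matrix degradation, since cells that move more readily can score higher in both assays.

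CHML, also called REP2, binds Rab proteins, presents them to Rab geranylgeranyltransferase and delivers them to membranes. The direct test is to disable that function while keeping the protein present.

The best explanation is that CHML overexpression increases serum-directed migration and, with it, invasion through Matrigel in this line. Next I will compare empty vector, wild-type CHML and a Rab-binding-defective mutant in both assays, confirming matched expression by blot and loss of Rab binding by co-immunoprecipitation. If a stable mutant leaves counts near control while wild type triples them, that supports a requirement for escort activity. If it works as well as wild type, another function is more likely.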